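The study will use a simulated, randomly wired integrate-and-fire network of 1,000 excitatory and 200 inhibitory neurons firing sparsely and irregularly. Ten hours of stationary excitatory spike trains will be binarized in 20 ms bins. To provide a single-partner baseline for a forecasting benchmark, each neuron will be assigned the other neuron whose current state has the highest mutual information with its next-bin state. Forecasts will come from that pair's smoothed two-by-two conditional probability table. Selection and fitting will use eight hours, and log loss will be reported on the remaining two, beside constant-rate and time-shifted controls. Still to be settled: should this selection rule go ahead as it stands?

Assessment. The baseline is meant to show how well one other neuron can forecast a target, so the selection criterion has to be judged against the score. For a conditional probability table, the reduction in training log loss relative to a constant rate equals the empirical mutual information, apart from the small effect of smoothing. Choosing the partner with the highest value therefore chooses the best-fitting model in the permitted class.

A high value need not reflect a synapse. Shared input, population fluctuations or paths through the unrecorded inhibitory cells could all produce lagged dependence, while a real connection acting within a few milliseconds might leave little trace across 20 ms bins. This would undermine an attempt to recover wiring. The benchmark makes no such claim, and in a stationary network an indirect predictor remains useful in the test period.

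Chance could also produce an apparent winner among 999 candidates. Eight hours supplies 1.44 million bins, however, and at an illustrative rate of one spike per second, an independent pair would still have nearly 600 lagged coincidences. The tables should thus be well populated, with smoothing protecting unusually quiet cells. The largest spurious gain would be around four millionths of a nat per bin, and it would not carry over to the 360,000 held-out bins. The constant-rate and time-shifted controls already provide the references needed to recognize that outcome.

Conversely, a negligible gain would not establish that the network is unpredictable. Information could be spread across many inputs, reside in the target's own history or be lost through binning. Those are limits of a single-partner forecast at this resolution, and measuring performance under those limits is the job assigned to it. Binarization itself discards little when two spikes rarely share a bin.

The selection rule should go ahead unchanged. Improvements over constant rate may well be small, but there is strong reason to expect an honest estimate of what one partner can deliver.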